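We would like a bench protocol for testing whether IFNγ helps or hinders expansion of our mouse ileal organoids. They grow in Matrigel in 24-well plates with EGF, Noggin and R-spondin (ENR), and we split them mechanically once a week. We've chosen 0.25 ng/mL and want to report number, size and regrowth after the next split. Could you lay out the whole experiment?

The key is to keep IFNγ out of the first feed. Fragments exposed just after disruption establish less well, even at your dose, while those given 90 minutes to recover are spared. Dosing at plating would push your answer toward inhibition, and vehicle wells cannot cancel an interaction between wounding and cytokine.

1. On day 0, pool the fragments and write down when you broke them. Plate roughly 100 in each 30 µL dome.
2. When the Matrigel has set, add 500 µL of cytokine-free ENR per well.
3. Rest all wells equally, for no less than 90 minutes. The schedule below uses 24 hours.
4. On day 1, count established organoids, then change to ENR with 0.25 ng/mL IFNγ or vehicle.
5. On day 3, replenish both media.
6. On day 5, change to plain ENR. IFNγ stimulates proliferation at first, but five days of it can reduce Lgr5-positive stem cells.
7. On day 6, record area as your growth measure and number as your measure of establishment and survival.
8. On day 7, split every well at one ratio.
9. On day 10, count again. Relative growth equals the treated count divided by the vehicle count.

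In the first run, add IFNγ and vehicle arms dosed at plating. For each arm, divide viable organoids by fragments seeded. If only the immediate IFNγ arm falls short, the toxicity depends on injury. If the delayed arm does too, allow more recovery or use less cytokine. This check matters because the timing comes from a single laboratory, and delays between 5 and 90 minutes are untested. The four-day window is also only a working choice.

Counts may be unchanged in complete ENR. To look for growth support, leave out EGF and add an EGF-neutralizing antibody. You could instead combine IFNγ with 10 ng/mL IL-10, including an IL-10-only control.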